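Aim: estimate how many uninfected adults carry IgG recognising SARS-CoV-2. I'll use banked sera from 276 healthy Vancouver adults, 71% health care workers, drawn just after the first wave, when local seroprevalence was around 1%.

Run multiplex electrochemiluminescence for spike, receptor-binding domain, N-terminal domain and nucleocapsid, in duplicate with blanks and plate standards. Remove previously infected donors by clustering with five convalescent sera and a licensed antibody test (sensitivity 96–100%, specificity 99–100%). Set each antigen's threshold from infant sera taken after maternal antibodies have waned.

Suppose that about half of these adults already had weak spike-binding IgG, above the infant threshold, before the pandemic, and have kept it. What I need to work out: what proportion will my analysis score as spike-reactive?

The analysis should score about 50% as spike-reactive, or roughly 135 to 140 of the donors who remain after exclusions. Sampling uncertainty at this size is about six percentage points either way (95% interval).

The threshold comes from infants who have lost maternal IgG and have had little coronavirus exposure, so it approximates assay background. Adults whose weak, retained antibodies lie above it will be counted. Assay noise will move a few borderline samples in each direction.

Could undiagnosed first-wave infections inflate the figure? At 1% seroprevalence, about 3 of the 276 would have been infected. Even allowing five times that rate for health care workers gives only about 14. The licensed test and clustering should remove nearly all of them, leaving fewer than one on the stated sensitivity, or a few if mild infections are detected less well. That shifts the result by around one percentage point at most and cannot account for well over a hundred reactive donors.

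The estimate of about half will therefore reflect preexisting antibody.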